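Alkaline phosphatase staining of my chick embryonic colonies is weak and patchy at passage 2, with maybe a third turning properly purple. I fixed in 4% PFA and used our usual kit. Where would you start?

I'd start by comparing staining with morphology, because partial differentiation is likeliest at passage 2. If tight colonies are purple and loose, spread ones pale, the stain is working.

- For differentiation, pick compact colonies onto fresh feeders, renew the growth factors, feed daily and passage before crowding. If you use FGF2 with WNT inhibitors, try inactivated STO feeders alongside any primary mouse embryonic fibroblasts, on which chick cells tend to differentiate in that medium.
- If tight colonies are pale too, suspect overfixation, which inactivates the enzyme. Fix for only 1 to 2 minutes, then rinse in Tris buffer, since phosphate inhibits the reaction.
- If everything stays faint, mix fresh substrate, check its expiry and develop for 15 to 30 minutes in the dark.

Next time, include freshly plated blastoderm cells or mouse ES cells as a positive control. If results remain ambiguous, stain for SSEA-1, and rederive if that is mostly negative too.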